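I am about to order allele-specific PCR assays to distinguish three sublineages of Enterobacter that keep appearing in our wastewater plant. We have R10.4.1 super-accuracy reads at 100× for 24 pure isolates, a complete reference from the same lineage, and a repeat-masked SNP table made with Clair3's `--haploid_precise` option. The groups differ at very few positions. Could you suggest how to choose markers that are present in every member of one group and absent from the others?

Your best markers may be missing from that table, so repair it before ordering. Clair3 occasionally treats a strongly supported SNP as heterozygous, and your option excludes it. A perfect marker can therefore look patchy, or vanish from its whole group, beyond the reach of any recheck of listed sites. Including heterozygous calls wholesale would mostly add false targets.

Start by running PACU on the same mapped reads. Set quality thresholds separately from each program's scores, with an initial allele fraction near 0.8. Join the two lists of positions, then tally bases at each in all 24 isolates. Score a base only when forward and reverse reads clearly favour it, leaving the rest as N.

Reassess the three groups, including SNPs in uniquely mapped repeats at normal depth, and use polished assemblies to check doubtful members. Then choose sites with one allele throughout the target group, another in all other isolates, no Ns, and unique flanks for primers.

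This recovery procedure has not been formally tested, and both programs can inherit basecalling errors, so verify the shortlisted markers by Illumina or Sanger sequencing.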